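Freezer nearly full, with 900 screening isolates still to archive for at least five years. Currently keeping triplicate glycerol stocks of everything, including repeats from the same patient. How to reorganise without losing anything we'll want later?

I would go from triplicates to two vials per retained isolate, with a working vial here and an untouched master in a separate, alarmed freezer at minus 80 °C. For 900 isolates, that cuts the space needed here from 27 hundred-place boxes to nine, even before removing repeats.

Keep the first isolate of each species and resistance mechanism per patient. Also keep any with changed susceptibility, any invasive, outbreak or published isolates, and, for persistent carriers, one every six to twelve months plus the last. If you are unsure about a repeat, keep a single vial, since matching antibiograms can hide different strains.

Free up space first by removing third copies, which loses no isolates. Check retention obligations and culture a sample of the oldest stocks before discarding anything. Work one box at a time on dry ice, logging isolate number, coded patient ID, date, species, mechanism and position in a backed-up inventory.

Make new stocks from fresh, pure growth in 15 to 20% glycerol broth, with minimal passage to limit plasmid loss, and scrape them without thawing. If you have no second freezer, ask another laboratory to hold the masters, or keep single vials of routine isolates and duplicate only the irreplaceable ones.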